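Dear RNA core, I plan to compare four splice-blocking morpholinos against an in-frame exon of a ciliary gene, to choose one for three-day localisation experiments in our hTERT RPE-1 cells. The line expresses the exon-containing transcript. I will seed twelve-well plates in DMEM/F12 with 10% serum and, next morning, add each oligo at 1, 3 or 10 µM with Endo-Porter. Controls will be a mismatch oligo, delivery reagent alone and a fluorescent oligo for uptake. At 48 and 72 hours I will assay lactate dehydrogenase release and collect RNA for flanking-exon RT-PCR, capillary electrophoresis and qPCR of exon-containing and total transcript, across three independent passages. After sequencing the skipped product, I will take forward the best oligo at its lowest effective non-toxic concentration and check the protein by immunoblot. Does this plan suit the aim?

The oligo first has to get from the medium to the nuclear pre-mRNA, so we can begin with delivery. Serum interferes with some transfection reagents, but Endo-Porter works in serum-containing medium, and 1 to 10 µM is a sensible range for morpholinos. Fluorescence trapped in endosomes could exaggerate useful uptake. However, we are choosing the winner by splicing, which itself demonstrates access to the nucleus. Cell division will dilute the oligo, but the 72-hour sample tests whether the effect lasts as long as we need.

Once the oligo binds, the transcript could skip the exon, retain an intron or use a cryptic splice site. Clean skipping preserves the frame, so nonsense-mediated decay is unlikely unless the new junction creates a stop codon, which sequencing would reveal. Capillary electrophoresis should resolve most alternative products. A long retained intron might escape amplification, and the shorter skipped product may amplify preferentially, but qPCR of exon-containing and total transcript gives us a separate check on both the apparent skipping and any overall RNA loss.

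Next we reach the protein. Existing full-length molecules may outlast their message, and the shortened form may be unstable. The immunoblot addresses this as far as the size difference and antibody allow, and it sits at the right stage, after the candidates have been narrowed. Lactate dehydrogenase in serum adds background, but the reagent-only and mismatch wells share that background and allow a fair comparison of toxicity.

Finally, RPE-1 cells ciliate best when quiescent, so we might question screening in serum. That would matter if we were scoring cilia here, or if the exon appeared only after starvation. We already know that the line expresses the relevant transcript, and the immediate aim is to rank oligos against it.

I am fairly confident that the plan suits that aim. The plausible risks are either small or visible in measurements you have already included, so I would go ahead as planned.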